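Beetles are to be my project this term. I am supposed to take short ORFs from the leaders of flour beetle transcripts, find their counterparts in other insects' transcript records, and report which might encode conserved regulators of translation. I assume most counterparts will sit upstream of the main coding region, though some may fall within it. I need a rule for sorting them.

Database records are transcript models, often several per gene, so one sequence can be a separate upstream ORF in one record and fused to the main ORF in another. Counting them tells me about records, not RNA abundance.

In flowering plants, one real regulatory family is fused in around a quarter of records, across distant species, probably through alternative splicing. Dismissing every widely fused candidate as a protein fragment would lose it. The workable plant rule keeps conserved candidates whose fused share is under 0.3, though it isn't established as the best filter. For insects, that gives me a reason to check.

I'll collect at least ten homologous transcripts per candidate, each with a largest ORF matching my main ORF in frame. Candidate matches inside that ORF, in any frame, are fused, and I'll divide their number by fused plus separate matches. Suspected fragments can reach a quarter too, so widely fused or borderline cases stay unresolved.

I'll score known insect regulatory uORFs first and adopt 0.3 only if it keeps them.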